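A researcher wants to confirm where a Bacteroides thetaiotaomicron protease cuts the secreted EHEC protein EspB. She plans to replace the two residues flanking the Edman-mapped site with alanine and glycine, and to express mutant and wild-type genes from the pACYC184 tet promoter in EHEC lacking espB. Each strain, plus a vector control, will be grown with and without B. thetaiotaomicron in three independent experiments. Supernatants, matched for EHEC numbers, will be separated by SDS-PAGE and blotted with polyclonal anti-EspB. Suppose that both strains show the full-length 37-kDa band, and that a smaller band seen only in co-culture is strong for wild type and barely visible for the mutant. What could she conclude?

She could conclude that one or both substituted residues are needed for efficient cleavage of EspB, supporting the Edman-mapped bond as the main site cut by the B. thetaiotaomicron protease.

The smaller band appears only in co-culture, so its production depends on B. thetaiotaomicron, and the vector control establishes which bands come from EspB. Sequencing and mutagenesis then point independently to the same position.

A fainter fragment could also arise if the mutant simply supplied less EspB, but it would take a severalfold shortage to turn a strong band into a barely visible one. That shortage would be obvious in the full-length band on the same blot, particularly in the cultures without B. thetaiotaomicron. Both genes use the same promoter and plasmid, loading is matched for EHEC numbers, and the mutant delivers intact 37-kDa protein to the supernatant. A polyclonal antibody is also unlikely to lose recognition over two residues. The mutant is therefore available but poorly cut, and the remaining trace is consistent with slow cleavage at or near the altered site.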